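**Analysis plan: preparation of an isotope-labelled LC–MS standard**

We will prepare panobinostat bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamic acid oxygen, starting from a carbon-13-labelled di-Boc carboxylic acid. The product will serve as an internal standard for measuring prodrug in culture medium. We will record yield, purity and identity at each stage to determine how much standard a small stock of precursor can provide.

Most chemists would begin by coupling the labelled acid to an alkoxyamine already carrying the mask, which ensures an oxygen linkage. However, working experience is that the nitroimidazole alkoxyamine is unstable, and a failed coupling would waste labelled material. Whether it decomposes unaided or is damaged by the hydrazine used to prepare it is unresolved.

We will therefore build the hydroxamic acid and then alkylate it. This is established for di-Boc panobinostat at small scale, and the carbon label does not change the chemistry. The choice rests on avoiding the unstable reagent, as no direct comparison of the routes exists.

1. We will activate the acid with carbonyldiimidazole (1.5 equivalents) in dry THF for 4 hours at room temperature, add hydroxylamine hydrochloride (2.0 equivalents), and continue for 19 hours.
2. We will isolate and weigh the hydroxamic acid, allowing for a loss of a quarter to a half.
3. We will cool 0.57 mmol in dry DMF (1.5 mL) to −5 °C and treat it with sodium hydride (1.5 equivalents) for 10–20 minutes. Because thermal runaway is possible, batches will be neither enlarged nor heated.
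4. We will add the chloromethyl nitroimidazole (1.1 equivalents) under precautions for hazardous alkylators, let the mixture reach room temperature, and stir for 18 hours.
5. After a careful cold quench and purification, we will calculate yield as moles of product divided by moles of hydroxamic acid used. The planning range is 70–85%, or about 35–65% over both steps.
6. We will establish by carbon NMR that the mask's methylene is bound to oxygen, since molecular mass cannot distinguish oxygen from nitrogen alkylation.

Material that meets this criterion will have its Boc groups removed, be assayed for purity and amount, and be made up as the standard stock.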